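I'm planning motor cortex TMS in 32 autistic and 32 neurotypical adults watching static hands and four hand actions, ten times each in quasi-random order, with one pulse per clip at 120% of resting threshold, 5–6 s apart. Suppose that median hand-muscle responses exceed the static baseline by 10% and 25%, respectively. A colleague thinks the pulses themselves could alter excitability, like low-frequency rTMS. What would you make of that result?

Let me think about what those pulses could do. Inhibitory low-frequency rTMS usually means about 1 Hz for several hundred pulses or more. You're giving roughly 0.2 Hz, and five conditions repeated ten times come to only about 50 pulses over four or five minutes. That is ordinary single-pulse testing, and I'd expect any cumulative change to be small.

Suppose there were some drift anyway. To create apparent facilitation, it would have to affect action trials differently from static ones. Your static clips are mixed in with the actions in quasi-random order, so a gradual rise or fall lands on both about equally and largely cancels in the ratio. The same holds if the two groups differ in their susceptibility to repeated stimulation, since each person is compared with their own interleaved baseline. Carryover from one pulse to the next would likewise be spread across conditions. I can't see a realistic route from this schedule to a 15-percentage-point group difference.

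Motor evoked potentials are variable, so I'd judge that difference by its confidence interval and a direct group-by-condition test across participants. Provided that holds up, I'd take the result at face value. Watching hand actions increases corticospinal excitability less, on average, in your autistic participants than in your neurotypical ones, which is consistent with reduced motor resonance. The pulses themselves don't explain it, and I'd keep the timing as it is.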